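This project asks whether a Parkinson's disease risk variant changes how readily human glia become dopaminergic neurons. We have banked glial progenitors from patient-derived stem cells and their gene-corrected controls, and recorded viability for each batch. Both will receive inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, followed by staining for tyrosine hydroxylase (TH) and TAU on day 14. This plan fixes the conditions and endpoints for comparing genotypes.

The primary analysis will use cultures switched on day 3 to B27/Neurobasal with growth factors and continued doxycycline, without CHIR99021, SMAD inhibitors or valproate. Conventional NDiff227 with those compounds would cut TH efficiency to around a tenth, leaving few cells to compare. Fibroblast protocols will not guide this choice, because fibroblasts favor another base and benefit from CHIR99021.

Endpoints will be TH-positive cells per well and per TAU-positive neuron, since TAU alone can conceal poor dopaminergic conversion. Because supporting evidence is limited, we will first verify the medium's advantage in both genotypes.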